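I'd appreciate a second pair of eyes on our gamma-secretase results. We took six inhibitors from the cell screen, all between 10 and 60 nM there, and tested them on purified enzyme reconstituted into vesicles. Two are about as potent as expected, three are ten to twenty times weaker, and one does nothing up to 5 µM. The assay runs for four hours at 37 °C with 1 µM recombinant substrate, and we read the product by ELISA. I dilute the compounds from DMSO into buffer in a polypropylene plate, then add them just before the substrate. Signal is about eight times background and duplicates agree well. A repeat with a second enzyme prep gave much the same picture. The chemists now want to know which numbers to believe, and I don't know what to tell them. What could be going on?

I'd tell the chemists to keep ranking on cell potency for now, but to treat the inactive compound as unconfirmed. Both datasets look reproducible, and the likeliest difference is how much compound reaches the enzyme.

- Hydrophobic compounds can stick or precipitate during dilution in buffer, then partition into excess lipid. See whether the shifts track logD. Dilute serially in DMSO and add directly to the vesicles, at 1% DMSO or less. If adding empty vesicles weakens potency, reduce the lipid.
- Your 1 µM substrate may outcompete compounds whose binding overlaps its own. Try 0.25 µM, if signal allows.
- Lipids that keep the enzyme active may still weaken inhibitors that enter through the bilayer, possibly by limiting penetration. Check by titrating in a native-like mixture at the same lipid-to-protein ratio, especially if you use short, saturated lipids such as DMPC.
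- Slow binding could contribute, although less so over four hours. Preincubate for 30 to 60 minutes.
- The inactive compound may need cellular activation, act on another target, or simply be toxic. Check viability and look for C99 accumulation in treated cells, which supports gamma-secretase inhibition. Also confirm that both assays measure the same product, since a modulator can lower Aβ42 while sparing total Aβ.

Start by comparing your current dilution method with direct addition for all six, with and without preincubation, using the two well-behaved compounds as controls. If the gaps close, use the revised enzyme values for structure-activity work. Otherwise, vary lipid amount, lipid composition and substrate next, and try solubilised membranes from your screening cells to check for differences in enzyme composition.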